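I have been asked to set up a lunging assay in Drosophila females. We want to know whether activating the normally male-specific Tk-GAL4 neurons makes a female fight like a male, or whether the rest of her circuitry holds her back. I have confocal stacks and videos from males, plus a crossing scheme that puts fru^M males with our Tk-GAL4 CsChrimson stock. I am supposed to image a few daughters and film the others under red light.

Before blaming other circuitry, I need females with all the neurons. These daughters would be fru^M/+, in which specification is incomplete, so weak lunging could simply reflect missing cells. I will build the fru^4-40 deficiency into the stock and test fru^M/fru^4-40 females. Both genotypes have one FruM-producing copy, yet only the latter reaches the male five to six cells per hemibrain. I will confirm counts against males and avoid fru^FLP for narrowing expression, since it is hypomorphic. I still expect far fewer lunges than in males, but missing Tk-GAL4 cells will no longer explain that.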